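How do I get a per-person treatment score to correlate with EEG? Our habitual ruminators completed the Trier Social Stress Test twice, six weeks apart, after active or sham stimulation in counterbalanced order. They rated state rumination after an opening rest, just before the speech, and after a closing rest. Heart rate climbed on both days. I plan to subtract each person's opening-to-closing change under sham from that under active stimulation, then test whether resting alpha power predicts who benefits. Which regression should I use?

Before choosing one, check that both visits produced rumination to prevent. On repetition, reliable increases over an early baseline can almost disappear while heart rate still climbs. Your benefit score could mostly record who received sham first.

For each visit, calculate (post − pre) / (SD × √(2 × (1 − r))), using the baseline standard deviation and scale reliability r, with one denominator for both visits. Count values above 1.96, below −1.96 and in between. Error alone puts about 2.5% in each tail.

Do this with the opening rating as pre, then with the pre-speech rating. Perhaps a third of your ruminators will finish visit two reliably below their opening score, but scores can sink before the speech and conceal a subsequent rise. That explanation is unconfirmed for second visits specifically, so plot your three ratings.

Also see whether the treatment difference changes sign with order. If visit two shows chance-level increases and no mean rise against either baseline, abandon the individual scores. Test a treatment-by-alpha interaction on first visits, and recalculate power.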